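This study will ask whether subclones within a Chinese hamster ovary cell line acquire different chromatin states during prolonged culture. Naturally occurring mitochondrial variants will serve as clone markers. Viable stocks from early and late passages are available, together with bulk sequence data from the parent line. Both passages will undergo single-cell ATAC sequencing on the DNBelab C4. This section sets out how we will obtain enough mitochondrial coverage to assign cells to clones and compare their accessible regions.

The natural first choice is to borrow formaldehyde fixation from the 10x mitochondrial protocol. On C4, however, that tends to leave mitochondrial fragments a small minority, perhaps because crosslinks hinder PCR after encapsulation. Methanol can raise their share severalfold while improving transcription start site enrichment.

We will therefore fix washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. After a cold PBS wash, we will permeabilize them for 10 minutes on ice in buffer containing 0.1% NP-40 without Tween-20 or digitonin, wash three times and tagment.

Support for this choice covers few cell types, so a pilot will compare both fixatives with standard nuclei. Reads will be aligned with nuclear copies of mitochondrial DNA masked. Required mapped pairs per cell will equal target depth × mitochondrial genome length / (mitochondrial fraction × usable bases per pair × nonduplicate fraction).

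Cells retaining several thousand unique nuclear fragments will be grouped by shared variants, and accessibility will be compared between groups. Very rare variants will require independent validation.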